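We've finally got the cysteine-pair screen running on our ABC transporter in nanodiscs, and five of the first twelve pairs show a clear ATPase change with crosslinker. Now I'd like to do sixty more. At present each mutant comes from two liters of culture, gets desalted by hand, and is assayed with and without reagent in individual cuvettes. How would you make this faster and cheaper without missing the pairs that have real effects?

I'd move to small cultures, parallel purification and a plate ATPase assay, saving the two-liter preps for confirmed hits. Validate the workflow on your existing twelve pairs first, checking that it recovers all five positives.

1. Scale to what the assay needs. At roughly 0.2 to 1 µg per well, 20 to 30 µg of reconstituted transporter is plenty. Try 100 to 250 mL cultures, adjusting for your yields, in batches of 12 to 24.
2. Purify with 50 to 100 µL affinity resin in filter plates. Reconstitute with one batch of scaffold and lipid at your established ratios, skipping individual SEC runs.
3. Reduce with 5 mM DTT, then use a 96-well spin desalting plate immediately before crosslinking. Leftover DTT and reoxidized cysteines are major sources of false negatives.
4. Split each sample into crosslinker, solvent-only and DTT-maintained portions. The third helps catch pairs that form a disulfide spontaneously and would otherwise look unresponsive. Keep your proven reaction conditions, adding a second linker length if material allows.
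5. Run triplicate NADH-coupled assays at 340 nm in 100 µL, quenching or removing crosslinker first to protect the coupling enzymes. Put cysteine-free transporter, a known hit and empty discs on every plate. Include basal and substrate-stimulated conditions if applicable.
6. Score treated over untreated activity, which cancels differences in yield. Retest anything beyond about two standard deviations of the cysteine-free control, and regrow samples too weak to measure.
7. Check crosslinking before calling a pair negative, using a gel shift or loss of fluorescent maleimide labeling. The latter shows reaction, but doesn't prove bridging. A very close pair (about 4 Å) might stay disulfide-locked in routine DTT, making all three portions look alike. If such a pair labels poorly even without crosslinker, retest with 10 to 100 mM DTT kept in the assay, beside cysteine-free transporter and a sample fully reduced, desalted and bridged with a DTT-resistant bismaleimide. Confirm hits with an independent prep, SEC and single-cysteine controls.

If activity is too low for the coupled assay, a malachite green endpoint is more sensitive and cheaper, provided your buffers are phosphate-free. Screening in detergent saves more work, but use it only if your five hits survive, since detergent can alter conformational coupling.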